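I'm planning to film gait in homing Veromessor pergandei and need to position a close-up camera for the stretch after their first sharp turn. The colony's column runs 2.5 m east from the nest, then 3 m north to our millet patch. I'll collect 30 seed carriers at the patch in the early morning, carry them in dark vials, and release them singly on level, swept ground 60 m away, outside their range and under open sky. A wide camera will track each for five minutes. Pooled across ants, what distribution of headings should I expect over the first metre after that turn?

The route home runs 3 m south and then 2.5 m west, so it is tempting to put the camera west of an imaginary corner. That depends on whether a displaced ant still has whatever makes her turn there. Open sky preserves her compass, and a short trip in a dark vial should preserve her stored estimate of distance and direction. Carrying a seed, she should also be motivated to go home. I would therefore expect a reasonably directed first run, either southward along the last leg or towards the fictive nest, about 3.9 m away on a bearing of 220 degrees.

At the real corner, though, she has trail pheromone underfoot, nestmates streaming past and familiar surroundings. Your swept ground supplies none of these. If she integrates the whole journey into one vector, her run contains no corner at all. If she handles it in stages, however, her own sense of distance travelled could start the next one, and that goes with her. Which applies is beyond deduction, and I am relying on what has been found experimentally. Displaced from a column with one bend, these ants tend to take the two bearings in order without trail or landmarks, searching only afterwards. They often turn after just 40–80% of the first leg.

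Expect a roughly westward cluster following a southward run, though the evidence is thin and the spread may be wide. Put the camera just west of a point about 1.8 m south of release. Turning points may fall outside its view, so refine the position from your first few wide tracks.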